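A probe placed in a living cell can change the very thing it reports.

To time calcium's spread along a cell, physiologists release it from a light-sensitive chemical cage. Supplying that cage through an attached pipette can slow the spread, probably because fresh cage keeps binding the calcium.

To measure mitochondria, botanists stain them with MitoTracker Red. The dye can make them look longer than genetic markers do, possibly by altering membrane voltage, and stained controls share the error.

**Exercise**

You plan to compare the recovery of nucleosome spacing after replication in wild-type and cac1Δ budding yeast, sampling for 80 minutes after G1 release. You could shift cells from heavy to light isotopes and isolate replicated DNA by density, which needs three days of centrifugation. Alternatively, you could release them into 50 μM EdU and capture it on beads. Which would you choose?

**Solution**

Ask what each option introduces into the working machinery, since a foreign molecule can act as well as report. Isotopes leave DNA chemistry unchanged. EdU, like the cage and the dye, is chemically foreign.

Its effect also depends on genotype, which neither parallel predicts. A dose that wild type tolerates can, by an unknown route, switch on the checkpoint and severely disrupt S phase in cac1Δ. You would mistake the mutant's response to EdU for its normal behaviour.

Choose density for both strains. Grow them with ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate, arrest for 90 minutes in heavy medium and 60 in light, then release. Digest fixed samples with MNase and recover heavy-light DNA from CsCl gradients. Expect roughly sixfold enrichment against EdU's twentyfold, and plan your analysis around DNA at least five minutes old.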